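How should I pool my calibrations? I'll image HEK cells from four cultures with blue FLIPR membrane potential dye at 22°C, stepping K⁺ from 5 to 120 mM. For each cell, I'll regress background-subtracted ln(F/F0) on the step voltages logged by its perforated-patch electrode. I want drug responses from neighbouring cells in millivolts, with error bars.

Pooling can't remove a shared bias, so look at whether anything in the fit is imposed, since its error would pass into every slope. K⁺ calibrations often impose calculated voltages. Overstated Na⁺ and Cl⁻ permeabilities then drive the dye's apparent charge above its usual magnitude of about 0.7, understating responses, while wrongly assuming K⁺ dominance does the reverse.

Both failures need an equation to supply the voltage, and yours will be measured. Go ahead and average the slopes within each culture. Divide each drug response's ln(F/F0) by that culture's slope, average across its cells, and report the mean and confidence interval across cultures, with n = 4.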